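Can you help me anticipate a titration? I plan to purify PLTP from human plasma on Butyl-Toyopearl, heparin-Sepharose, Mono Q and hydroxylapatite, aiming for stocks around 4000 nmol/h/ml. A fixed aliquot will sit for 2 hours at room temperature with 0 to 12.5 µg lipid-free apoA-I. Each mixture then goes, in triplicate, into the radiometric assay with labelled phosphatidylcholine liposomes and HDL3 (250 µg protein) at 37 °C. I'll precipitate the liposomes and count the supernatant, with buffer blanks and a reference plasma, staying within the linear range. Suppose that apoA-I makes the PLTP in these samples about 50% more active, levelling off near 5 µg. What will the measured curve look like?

Follow a PLTP molecule through your procedure. It leaves the last column stripped of most of its lipoprotein partners, then spends two hours at room temperature with or without apoA-I. During that wait, some unaccompanied PLTP may stick to the tube or lose activity, and apoA-I could protect it. That could account for some or all of the benefit, but it would still leave more activity in the apoA-I tubes. It affects whether you call the result activation or stabilisation, and a freshly diluted PLTP sample would help distinguish them.

Next the molecule meets liposomes and HDL3 at 37 °C. Your 250 µg of HDL protein contains roughly 170 µg of apoA-I, so could the zero-dose sample catch up? That would require the effect to be rapidly supplied by HDL as well. Nearly all of that apoA-I is lipid-bound, however, and it arrives only after the preincubation. HDL can shed some during remodelling, but it would have to reproduce the pretreatment early in the assay to erase the difference, and it is unlikely to rescue PLTP already inactivated. Given the activity gain you are supposing, I wouldn't expect a flat curve.

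Finally, free apoA-I might itself pick up labelled lipid and keep it in the supernatant. At 5 µg it adds only 2% to the acceptor protein, and at most 5% at the top dose, so a contribution approaching half your signal is unlikely. A PLTP-free blank with 12.5 µg apoA-I would check this.

You should see a rising, saturating curve, starting at the activity of PLTP incubated alone, reaching about 1.5 times that value near 5 µg, and staying roughly level through 12.5 µg. If the zero-dose sample reads 4000 nmol/h/ml after blank subtraction, expect a plateau near 6000, so choose an aliquot that keeps that higher rate within the linear range.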